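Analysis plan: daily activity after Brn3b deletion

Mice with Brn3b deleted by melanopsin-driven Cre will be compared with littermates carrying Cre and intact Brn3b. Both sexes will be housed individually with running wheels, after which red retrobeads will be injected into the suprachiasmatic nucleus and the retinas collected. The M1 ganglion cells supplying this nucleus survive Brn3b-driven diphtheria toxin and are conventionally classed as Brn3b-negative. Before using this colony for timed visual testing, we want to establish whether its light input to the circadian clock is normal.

Expression will be analyzed first, because the prediction depends on it. Surviving ablation is compatible with weak but functional Brn3b expression, so we cannot assume that this pathway is spared. In bead-labeled control cells, we will quantify fluorescent in situ hybridization as mean cell intensity minus background. Knockout retinas will establish specificity. If sensitive measurement finds no transcript, we will expect no direct effect on these cells.

Otherwise, our hypothesis follows the subtype order. Brn3b levels, somas and arbors are largest in M4, intermediate in M2 and smallest in M1. We predict that deletion reduces soma area, arbor size and branching in each, taking labeled M1 cells below their normal values. Stratification should be largely retained.

Retinal coordinates will accompany every tracing. Genotypes will be compared within dorsal and ventral regions, with cells nested within animals, and we will test whether the region with more Brn3b changes more. Stratification and markers will determine identity, and small size will never justify exclusion. Cell counts in matched fields will assess loss.

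The behavioral analysis will measure how well mice entrain, since both genotypes are expected to do so. Wheels will run for three weeks under 12 hours of light at 100 lux and 12 hours of darkness, and days 14 through 21 will be analyzed. We predict that mutants will have a reduced chi-square periodogram peak, a greater light-phase fraction (light-phase counts divided by all counts), and onsets that come earlier and vary more between days. Period and total counts should be comparable. Sex will be included in the models.

Existing evidence is sparse, and its behavioral part concerns males, so a pilot in both sexes will set sample sizes. Sublethal toxin expression remains an inferred explanation. Because this deletion reaches all melanopsin subtypes, we will not assign any deficit specifically to Brn3b loss in the labeled cells without a projection-restricted deletion.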